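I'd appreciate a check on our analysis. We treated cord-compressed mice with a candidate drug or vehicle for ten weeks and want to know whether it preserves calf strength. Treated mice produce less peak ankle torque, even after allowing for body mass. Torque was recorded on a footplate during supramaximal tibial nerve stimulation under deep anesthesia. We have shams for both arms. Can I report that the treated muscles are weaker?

Yes, provided the usual statistics support it. Pain can masquerade as weakness when an awake mouse guards its paws, as it may on a walkway. Your mice were anesthetized and the stimulator drove the contraction, so reluctance to bear weight cannot explain the lower torque.

Use one peak value per mouse and fit treatment, surgery and their interaction, with body mass as a covariate. Report the treatment difference with its confidence interval. The shams will help show whether the drug also weakens muscle without compression. This conclusion needs no additional behavioral tests.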